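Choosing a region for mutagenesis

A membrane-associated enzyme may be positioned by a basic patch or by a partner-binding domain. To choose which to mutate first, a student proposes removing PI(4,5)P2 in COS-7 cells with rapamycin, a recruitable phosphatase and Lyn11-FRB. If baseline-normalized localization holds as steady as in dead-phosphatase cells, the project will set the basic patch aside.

That choice requires knowing where localization started. For at least one peripheral protein, expressing Lyn11-FRB already lowers it, a change that normalization removes and dead-phosphatase cells share.

Score the enzyme with and without the anchor before rapamycin, holding expression, total DNA and timing constant. Use 100 times mean membrane intensity over summed membrane and cytosolic means, without normalizing. A lower score with the anchor makes a steady trace inconclusive. The student should then keep the patch under consideration and test anchor-free cells expressing constitutively active 5-phosphatase IV for 14 hours, against inactive-phosphatase and no-phosphatase controls.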